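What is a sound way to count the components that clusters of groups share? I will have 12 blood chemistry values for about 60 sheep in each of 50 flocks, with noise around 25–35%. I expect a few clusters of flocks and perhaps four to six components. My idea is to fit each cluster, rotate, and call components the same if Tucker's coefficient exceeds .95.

A component can be exactly the same in two clusters and still look different when estimated separately in each. At your noise level, expect it to fail your threshold nearly always after varimax, three times in four after Procrustes, and half the time after maximal congruence rotation. Build the sharing into the fit instead, using common and cluster-specific simultaneous component analysis.

1. Center and scale every variable within its flock.

2. Fix the total number of components from physiology if you possibly can. Otherwise choose it, along with the cluster count, by a scree test on models without sharing. That often undercounts with weak components or high noise, so analyze the runner-up too.

3. Specify common components with one set of loadings for all flocks, and s specific components with loadings per cluster. Within flocks, scores must be uncorrelated and have unit variance.

4. Cycle through least-squares updates of scores, loadings and memberships until convergence. Start from 25 random partitions and from the all-specific model's partition, and keep the best. Combining both kinds reduces local minima.

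5. Rotate the common set and the specific sets separately.

6. With the total and cluster count fixed, record explained variance R(s) from s = 1 to the total. Select the s with the largest [R(s)−R(s−1)]/[R(s+1)−R(s)].

7. Because that ratio cannot select an endpoint, add the all-common model and view the entire curve. Below four components, judge by fit and interpretability.

Step 2 matters most. On simulated data that follow this model, the shared count is right nearly nine times in ten given the total, but only about half the time with a scree-selected total. Mistakes tend toward excess sharing, especially when specific components resemble one another. These rates aren't established when nothing is shared, so watch for a curve that climbs to the end.

If freeing the remaining common components adds little, report them as reasonably described by shared loadings, without claiming proof of identity.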